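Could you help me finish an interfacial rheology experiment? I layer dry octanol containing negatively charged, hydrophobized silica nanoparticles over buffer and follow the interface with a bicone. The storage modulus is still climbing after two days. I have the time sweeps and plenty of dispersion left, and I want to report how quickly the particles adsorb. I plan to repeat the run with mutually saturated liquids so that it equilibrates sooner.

First establish whether they adsorb at all. The interface is usually negative and can repel your silica. Meanwhile, water entering octanol appears to destabilize the particles, so aggregates sink and the bicone registers their growing sediment. Presaturation supplies that water immediately and may make things worse.

1. Stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, for the whole run length. Match your cell's material and oil depth, and follow haze and supernatant concentration.
2. Estimate deposited monolayers as N ≈ ΔcH/(0.6ρd), using the mass concentration lost Δc, oil depth H, particle density ρ and diameter d.
3. If water speeds settling, keep using dried oil and interpret only times before appreciable deposition.
4. Compare pendant drop tension with a particle-free blank at several pH values, ideally including positive particles. A decrease supports adsorption once impurities are excluded.

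Report a continuing rise with haze and unchanged tension as probable sedimentation, although sparse adsorption remains possible. This explanation rests on indirect evidence from one system, so let your own samples set the time limit.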